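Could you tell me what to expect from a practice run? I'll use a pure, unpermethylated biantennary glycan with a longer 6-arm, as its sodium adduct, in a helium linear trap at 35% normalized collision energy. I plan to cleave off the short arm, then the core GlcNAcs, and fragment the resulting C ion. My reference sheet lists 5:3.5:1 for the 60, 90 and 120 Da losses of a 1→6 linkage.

Reply: Whenever a listed pattern is applied to an ion made in several steps, I check the steps, because intensities can depend on the way there as well as on the final structure. With glycans like yours, the known exception arises when the 3-arm is the last thing cut from the branching mannose. That gives about 4:6:1, for no established reason, and can make a 1→6 linkage look like 1→3.

You remove the 3-arm first and the core last, which is a route your sheet's value covers. Your adduct, gas and energy are also the usual ones.

Run it as planned, and expect about 5 : 3.5±1 : 1±0.5, with the 60 Da loss largest and the 120 Da loss smallest.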